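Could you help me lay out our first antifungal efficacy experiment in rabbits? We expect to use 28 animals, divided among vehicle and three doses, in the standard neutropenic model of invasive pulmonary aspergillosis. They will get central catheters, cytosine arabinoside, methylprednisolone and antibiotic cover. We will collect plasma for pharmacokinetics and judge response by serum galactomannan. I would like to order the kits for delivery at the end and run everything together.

Order some kits now. Under this regimen, some rabbits have a galactomannan index above 3 before they meet the fungus, and it stays there whatever the treatment. The evidence is anecdotal, but the loss can approach a third of the response data, and an assay at the end reveals it when nothing can be done. The readings are probably false positives. Rabbits might carry the signal in, or it might come from antibiotics, catheter fluids or feed during preparation, so you need two screens.

1. Test every rabbit on delivery, and repeat positives while they acclimatize.
2. Test after preparation, and read the plate before assigning groups. Disqualify indices above 3. Retest weaker positives, because the best cutoff has yet to be worked out.
3. For animals positive from the start, try screened reserves, and look into the supplier and feed.
4. For animals that convert during preparation, assay the drugs and fluids and review the feed before preparing any others.
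5. If a high baseline surfaces after inoculation, exclude that animal's galactomannan but retain its pharmacokinetics. Never subtract the baseline, which would make a flat trace resemble complete suppression. Decide exclusions from pre-inoculation values and report them by group.
6. Before fitting exposure against response, confirm that the remaining controls rise and that every dose still has enough rabbits.

Later sera from confirmed negatives can be run together as you intended. If the whole batch is negative twice, keep screening next time but hold only a few reserves.

Is replacing positive rabbits certain to save your data? No. That has not been shown, it costs extra animals, and replacements could also turn positive if preparation is responsible. Screening does tell you who is affected while you can still act. Put reserves through both tests, and inoculate only rabbits you have seen test negative.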